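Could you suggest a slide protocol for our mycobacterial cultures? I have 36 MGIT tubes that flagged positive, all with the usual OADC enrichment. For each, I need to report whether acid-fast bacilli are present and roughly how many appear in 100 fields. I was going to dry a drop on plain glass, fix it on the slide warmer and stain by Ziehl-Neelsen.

Add a UV-C exposure between the warmer and the stain. With heat alone, much of a broth smear rinses away despite the albumin in it, so positive tubes can read as scanty or negative. UV-C makes that albumin an effective adhesive, probably by cross-linking it. Your OADC already supplies enough.

1. Spread 30–50 µL over a circle 1 cm wide and let it dry fully.
2. Heat-fix for 2 hours at 65°C.
3. Irradiate the uncovered slides, smears upward, for 10 minutes in a crosslinker at about 3.5 mW/cm². At least 4 hours under the germicidal lamp of a closed biosafety cabinet also works.
4. Stain normally, still treating the slides as infectious.

Lamps differ, so first try several exposure times on one culture, in triplicate, alongside slides shielded with dark paper. Count them under code and adopt the shortest time that leaves plenty of well-stained bacilli. Expect a redder background, and include uninoculated medium because the false-positive rate is unknown. UV can also weaken acid-fast staining, so check sparse cultures separately.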